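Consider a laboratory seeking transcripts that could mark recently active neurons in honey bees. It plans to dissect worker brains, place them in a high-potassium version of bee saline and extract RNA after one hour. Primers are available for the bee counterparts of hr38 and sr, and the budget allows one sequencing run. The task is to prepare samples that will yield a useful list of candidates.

Choose the harvest time before spending the sequencing budget, because an interval that suits one stimulus can be too short for another. In adult Drosophila, an hour suffices for optogenetic or thermogenetic firing, yet dissected brains given an hour of KCl show chiefly stress genes and about twofold marker induction. Ninety minutes broadens and strengthens their response, though the markers stay below those of living flies stimulated by the other methods. Whether bee brains share this lag has to be checked directly.

Measure both markers by qPCR at 0, 60 and 90 minutes, in normal and high-potassium saline. Normalize to a stable reference transcript, then divide each potassium value by the saline value from the same time. This separates stimulation from the effects of incubation.

An equal rise in both solutions calls for better handling. No rise at all calls for checking the buffer and depolarization. When the one-hour response is weak, try the longer incubation first. Sequence at 60 minutes if induction is already as strong then, and at 90 if it is greater there.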